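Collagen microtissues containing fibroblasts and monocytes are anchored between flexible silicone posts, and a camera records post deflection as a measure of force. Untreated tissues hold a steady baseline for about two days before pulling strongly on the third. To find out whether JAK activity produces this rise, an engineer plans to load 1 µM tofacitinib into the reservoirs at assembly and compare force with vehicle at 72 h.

Two days separate the only dose from the rise in force, and the signals that matter may change during that gap.

**1. Would unchanged force rule out JAK involvement?**

It would not. In anchored co-cultures, tofacitinib can fail at setup yet largely stop contraction when introduced a day later. TGF-β receptor blockade can show the opposite pattern.

**2. How should the engineer revise the plan?**

He should run vehicle, 0 h and 24 h arms in triplicate for each donor. The 24 h arm stays drug-free until dosing and provides the main comparison. He should add drug to the existing medium, match vehicle at both times and verify that force is still at baseline at 24 h. He then compares 72 h force with vehicle using paired donor means.

**3. What remains uncertain?**

The early failure is unexplained, so replenishing drug from assembly may not replace delaying it. The timing rests on limited gel evidence. He should try other points in the lag and confirm phospho-STAT3 suppression before trusting a negative.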